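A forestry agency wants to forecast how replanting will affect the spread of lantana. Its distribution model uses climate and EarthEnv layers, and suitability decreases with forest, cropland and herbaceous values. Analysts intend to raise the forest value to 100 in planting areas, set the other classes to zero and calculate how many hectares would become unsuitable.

Suppose, simplifying, that three equally weighted maps are merged. Unanimous labels give a forest pixel scores of (100, 0, 0). Conflicting labels give identical forest roughly (33, 33, 33). Disagreement therefore lowers C = max(class scores), and a weed recorded in disputed pixels seems to avoid every class. Setting forest to 100 may then simulate better agreement as much as more trees.

Hence, first map C across all land classes, excluding open water. If occurrences and suitable sites have lower C than the background, withhold the hectare forecast until independent imagery or fieldwork establishes their actual cover.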